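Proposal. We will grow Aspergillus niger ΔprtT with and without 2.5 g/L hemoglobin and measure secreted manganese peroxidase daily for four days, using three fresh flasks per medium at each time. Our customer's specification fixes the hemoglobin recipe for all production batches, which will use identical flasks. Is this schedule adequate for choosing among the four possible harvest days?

Review. Repeated sampling could drain the cultures, but each flask is sampled only once. I paused longer over the comparison of a complex additive with its absence, since that mixes the effect of its distinctive component with that of sheer added material. Hemoglobin's boost can be reproduced by heme-free soy protein or skim milk, while hemin may do nothing, and albumin is too weak a substitute to reveal this. Reports are mixed, so anyone claiming heme limitation should check it in their own strain.

That confusion does harm only when a decision rests on why the additive works. Here the recipe is fixed, and its best harvest day is the same whichever component deserves the credit. I approve the schedule with no further supplements. Average the blank-corrected activities of the three hemoglobin flasks for each day, and harvest when they are highest.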